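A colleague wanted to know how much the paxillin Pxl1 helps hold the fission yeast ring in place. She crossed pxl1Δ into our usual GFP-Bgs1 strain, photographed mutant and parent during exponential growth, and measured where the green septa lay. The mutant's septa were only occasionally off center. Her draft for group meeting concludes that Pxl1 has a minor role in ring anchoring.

The word "minor" should go. GFP-Bgs1 partially suppresses the ring sliding and septation defects of pxl1Δ. Sharing the tag does not cancel this, because the parent's septa are already centered and only the mutant can improve. Her draft should say that Pxl1 contributes to positioning in the GFP-Bgs1 background and that the measured effect is probably an underestimate. Evidence for this rescue rests on one construct, so she should score Calcofluor White-stained wild type and mutant, each with and without her tag, and report the untagged difference as the main effect.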